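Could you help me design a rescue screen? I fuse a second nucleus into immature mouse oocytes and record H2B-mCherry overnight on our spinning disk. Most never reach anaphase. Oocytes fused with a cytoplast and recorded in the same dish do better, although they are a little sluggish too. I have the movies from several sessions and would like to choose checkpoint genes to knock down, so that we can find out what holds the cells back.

First check that there is an arrest to rescue off the microscope. An extra nucleus could make oocytes less tolerant of imaging, which sharing a dish cannot control for, and your sluggish controls already hint at stress.

Divide each batch of both fusion types between the microscope and the incubator, with identical reporter injections. Score polar bodies at one time and confirm segregation on chromosome spreads. Screen only if the nuclear recipients also lag in the incubator. If that gap is convincingly near zero, your hits could merely be genes affecting the response to imaging.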